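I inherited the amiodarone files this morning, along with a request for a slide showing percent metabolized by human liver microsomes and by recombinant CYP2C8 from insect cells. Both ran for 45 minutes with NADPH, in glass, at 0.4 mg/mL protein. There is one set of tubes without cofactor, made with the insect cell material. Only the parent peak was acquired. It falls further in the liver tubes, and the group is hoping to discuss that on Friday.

What would the liver tubes have lost without NADPH? Nothing here tells me. Amiodarone is very hydrophobic, and background loss can vary between preparations by tens of percentage points despite identical glass and protein. I don't know that it does for this drug, since the evidence is sparse, but the insect cell control could manufacture my entire liver result. Even a number marked "preliminary" would be unsupported.

Friday's slide will give liver parent recovery and say "fraction metabolized undetermined." CYP2C8 has its own control, so there I can calculate 100 × (parent without NADPH − parent with NADPH) / starting parent, provided the difference exceeds replicate scatter.

Then I'll rerun both preparations with and without NADPH, plus a microsome-free blank and non-expressing insect microsomes with NADPH. I'll avoid plastic, extract identically and check time zero against the amount added. I also need a desethylamiodarone standard, both to check the stock for impurity and to get a minimum conversion if background swamps depletion. Early samples will show where product rises linearly, and I'll compare rates only there.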